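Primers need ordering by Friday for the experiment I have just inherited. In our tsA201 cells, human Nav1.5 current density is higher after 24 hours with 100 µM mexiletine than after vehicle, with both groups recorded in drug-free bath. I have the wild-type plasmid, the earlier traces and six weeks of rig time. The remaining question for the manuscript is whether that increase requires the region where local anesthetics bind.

Which residue does this particular effect need? I associate mexiletine with F1760, but that association comes from acute block. The slow increase carries on in F1760A and drops out in Y1767A. I could spend six weeks on F1760A and mistakenly write that the region plays no part. Friday's order is therefore for Y1767A, with F1760A as an optional comparison.

Docking offers a possible reason: neutral mexiletine may hydrogen-bond to Y1767 near a fenestration without reaching F1760. That is only a model, and direct binding evidence is lacking.

I will keep our exposure and washout, with sister drug and vehicle dishes from every mutant and wild-type transfection. About 15 mM bath sodium and a hold near −140 mV should give good control and full availability, which I will verify. The old traces supply variance for sample size.

I will report drug/vehicle density ratios and the construct-by-treatment interaction, nesting cells by transfection. If only Y1767A stays near one, I still need to examine its gating and surface expression before suggesting a binding requirement.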